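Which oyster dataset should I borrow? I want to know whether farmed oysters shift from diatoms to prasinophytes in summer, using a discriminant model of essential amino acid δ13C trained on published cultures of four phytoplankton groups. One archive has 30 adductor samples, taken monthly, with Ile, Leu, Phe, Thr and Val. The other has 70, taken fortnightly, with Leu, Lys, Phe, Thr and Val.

Best answer: Either archive leaves you with fewer variables than the published model had. Two classes can look alike on everything except one measurement, so equally short lists can perform very differently. Your two classes are diatoms and prasinophytes, and if they blur, a real summer shift could disappear however many oysters you include.

Take the smaller archive. Cultured diatoms and prasinophytes overlap when isoleucine is missing, whereas all four groups stay apart when lysine is missing. That comes from one culture library, so confirm it in yours. Subtract from each culture and oyster value that sample's mean over Ile, Leu, Phe, Thr and Val, and refit. Then compare the cross-validated diatom and prasinophyte errors with those from the six-acid model before assigning any oysters.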